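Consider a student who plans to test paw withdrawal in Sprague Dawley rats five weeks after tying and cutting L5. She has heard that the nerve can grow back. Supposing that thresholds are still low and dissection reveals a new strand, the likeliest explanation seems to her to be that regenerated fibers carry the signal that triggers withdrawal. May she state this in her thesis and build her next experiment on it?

She may offer it only as a hypothesis. The regrowth itself is established in these rats: L5 axons skirt the ligature, carry impulses from the sciatic nerve by two weeks, and enter the paw at three to four. That they carry the withdrawal signal is unproven, since spared L4 afferents could carry all of it. Crediting L4 alone is equally premature, even when testing within its territory.

The injured nerve does influence withdrawal. Semaphorin 3A at the stump or GAP43 knockdown in the L5 ganglion lessens mechanical hypersensitivity. Both act before axons could reach the paw, however, so neither identifies the fibers that convey the touch.

Her next experiment should establish which routes are open. She should stimulate the sciatic nerve while recording from both dorsal roots, treating L5 as disconnected only if L4 responds and L5 does not. For recordings of spared input alone, she should free and re-cut the stump and all regrowth just beforehand, which abolishes evoked L5 responses. In the thesis, she should report hypersensitivity and reconnection as separate findings.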